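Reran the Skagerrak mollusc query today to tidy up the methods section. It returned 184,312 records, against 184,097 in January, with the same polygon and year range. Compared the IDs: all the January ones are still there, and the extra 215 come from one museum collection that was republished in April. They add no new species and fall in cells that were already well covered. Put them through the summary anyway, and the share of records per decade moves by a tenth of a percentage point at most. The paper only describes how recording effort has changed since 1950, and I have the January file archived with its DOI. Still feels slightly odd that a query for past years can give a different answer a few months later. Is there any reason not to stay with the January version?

No, I can stay with January. Nothing was withdrawn, and the extra 215 records, about 0.1% of the total, leave the pattern of recording effort unchanged. The difference is normal, because the year filter refers to when specimens were collected, and museums keep digitising and republishing old material. That is exactly why I archived the file.

All that remains is to finish the methods:

1. I'll cite the January DOI and access date, with the polygon, year range and count of 184,097 records.
2. If I want to mention the check, one sentence will do: "Repeating the query later added 215 records and changed decadal shares by at most 0.1 percentage points."

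Today's comparison can go in the project folder in case a reviewer asks.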